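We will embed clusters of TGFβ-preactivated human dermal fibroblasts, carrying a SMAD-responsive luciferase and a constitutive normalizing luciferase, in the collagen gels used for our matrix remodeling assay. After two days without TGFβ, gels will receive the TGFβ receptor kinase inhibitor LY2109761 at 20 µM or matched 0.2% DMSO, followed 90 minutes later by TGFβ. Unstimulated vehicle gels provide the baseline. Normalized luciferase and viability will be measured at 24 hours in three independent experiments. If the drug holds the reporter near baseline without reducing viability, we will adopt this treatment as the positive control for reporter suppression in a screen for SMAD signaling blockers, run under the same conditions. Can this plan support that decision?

I need this treatment to suppress the reporter reliably under the screen's conditions. Receptor inhibition is straightforward in a monolayer of resting cells, where drug access is immediate and the baseline is low, so I should check what changes with preactivated clusters in collagen.

Access comes first. A small molecule should cross a millimetre of hydrated gel in tens of minutes to about an hour. It has a 90-minute head start on a larger, slower ligand, and 20 µM leaves a wide margin over the concentration needed to inhibit the kinase. If binding or decay defeated it over 24 hours, the reporter would rise and I would reject the control, so that cannot cause a false adoption.

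Preactivated fibroblasts may keep making their own TGFβ despite two days of withdrawal, raising the baseline and narrowing the response. But the unstimulated and TGFβ-treated vehicle gels measure that window directly, so a failure to induce would be obvious. The inhibitor should also block autocrine signaling, and a reading below baseline would still be suppression. Persistent contractility doesn't undermine this, because my endpoint is the reporter.

Could the signal fall for the wrong reason? Cell loss and general transcriptional shutdown are covered by viability and the constitutive luciferase, while solvent effects are covered by matched DMSO. Normalization should also absorb most differences in cluster size and signal recovery from contracted gels. At 20 µM the drug may inhibit other kinases, which would matter if I were assigning a remodeling phenotype to one receptor. A positive control for reporter suppression doesn't need that selectivity.

Finally, the screen uses the same conditions, so I am not extrapolating to another format, and three independent experiments will show whether a large effect repeats. The plan can support the decision, and I would run it as written.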